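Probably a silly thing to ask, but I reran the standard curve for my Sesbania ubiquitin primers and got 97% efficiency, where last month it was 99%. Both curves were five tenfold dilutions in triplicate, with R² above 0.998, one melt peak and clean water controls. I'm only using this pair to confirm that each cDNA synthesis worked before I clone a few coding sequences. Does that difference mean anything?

No, that difference means nothing. Those efficiencies correspond to slopes of about −3.40 and −3.35, a gap that ordinary pipetting variation between dilution series easily produces. With your R² values, single melt peak and clean water controls, the primers are working well, and there's no need for another curve.

For confirming cDNA synthesis, you only need ubiquitin to come up around its usual Cq, with a no-RT control negative or much later. If it does, go ahead with the cloning.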